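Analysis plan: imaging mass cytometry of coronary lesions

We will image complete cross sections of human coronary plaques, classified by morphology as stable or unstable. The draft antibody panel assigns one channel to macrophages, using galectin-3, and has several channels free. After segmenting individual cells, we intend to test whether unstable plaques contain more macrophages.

The natural first choice is to count galectin-3 (Mac-2) positive cells. However, this marker misses many CD68-positive cells, and a greater share in unstable plaques, so it could understate or reverse the difference.

We will add CD68, with a nuclear label and matched IgG controls, and count across each entire plaque. For both classes, we will report CD68 content and, separately, the proportion of CD68-positive cells carrying galectin-3. Smooth muscle cells can gain CD68, so we will frame our conclusion in terms of CD68-positive cells.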